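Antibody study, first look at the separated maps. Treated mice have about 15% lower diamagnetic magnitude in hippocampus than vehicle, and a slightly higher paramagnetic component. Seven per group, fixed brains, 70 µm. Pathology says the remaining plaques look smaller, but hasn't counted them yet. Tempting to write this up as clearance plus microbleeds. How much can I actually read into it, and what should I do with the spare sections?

You can report lower hippocampal diamagnetic magnitude, consistent with reduced amyloid, if the statistics hold. Clearance is premature, and microbleeds are the weaker half of the story. Plot every animal and put a confidence interval on that 15%. With seven per group, it needs to exceed about 1.2 standard deviations just to reach significance.

Less amyloid is plausible, but myelin also contributes heavily to the diamagnetic map. The separation is imperfect too, so one real change can move both components in opposite directions, exactly as you see. Most plaques are smaller than your 70 µm voxels, and with DECOMPOSE in fixed cortex, coarser voxels tend to lower diamagnetic magnitude and raise the paramagnetic component without any added iron. Smaller plaques at the same voxel size might do likewise. That is uncertain, so check whether the paramagnetic rise tracks plaque size or stained iron.

Check whether net susceptibility and R2* changed, whether a plaque-poor region shows the same shift, and whether fixation time and scan temperature were balanced. Even confirmed smaller plaques could mean slower growth, so claiming clearance needs a baseline group from the start of treatment.

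Microbleeds should appear as discrete dark spots that bloom with echo time. Count them blind on the magnitude images, including cortex and thalamus, taking care over bubbles and vessels with retained blood. If the paramagnetic rise survives masking those spots, diffuse iron or cross-talk is more likely.

I'd spend the sections first on amyloid beta immunostaining with thioflavin S, using four to six evenly spaced hippocampal levels per mouse to measure area fraction, number and size, since shrunken plaques can vanish from a 70 µm map. Choose a detection antibody that the therapeutic won't block, and a secondary that won't recognise it. Give the adjacent series to plain Perls with nuclear fast red, using ten or more sections if possible because bleeds are sparse. Haemosiderin beside amyloid-laden vessels supports microbleeds, whereas iron in microglia around plaques suggests an inflammatory response and shows better with DAB-enhanced Perls and Iba1. Keep a third series for myelin basic protein.

Then compare histology with MRI animal by animal, allowing for treatment group. If amyloid tracks the diamagnetic signal and myelin is unchanged, you can write it up as reduced plaque burden, adding microbleeds only if the Perls counts agree.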